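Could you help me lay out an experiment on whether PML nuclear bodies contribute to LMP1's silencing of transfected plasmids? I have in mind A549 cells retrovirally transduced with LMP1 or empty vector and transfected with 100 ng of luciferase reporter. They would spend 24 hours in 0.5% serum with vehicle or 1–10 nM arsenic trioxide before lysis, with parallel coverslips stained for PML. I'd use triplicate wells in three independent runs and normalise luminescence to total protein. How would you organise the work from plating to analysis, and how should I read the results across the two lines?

Arsenic trioxide binds cysteines in PML, promoting its SUMOylation and degradation. It also affects other thiol proteins and stress pathways, which could alter luciferase output, but those effects mainly arise at micromolar concentrations. At 1–10 nM they should be small, and your vector line will reveal any general effect on the reporter. These doses are also well below the roughly 1 µM commonly used to degrade PML, so your coverslips will establish whether the bodies respond.

Plate both lines at equal density, with matching coverslips, and transfect the next day from one master mix. After about six hours, change to 0.5% serum with vehicle or 1, 3 or 10 nM arsenic, keeping vehicle constant. Lyse and fix 24 hours later. Measure luminescence and protein, and score PML body number and intensity blind.

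Average the triplicates and analyse log luminescence per unit protein with run as a block, giving three independent replicates. The key test is the interaction between line and dose.

Silencing should appear as lower activity in vehicle-treated LMP1 cells. If arsenic reduces their PML bodies and restores activity, while vector cells change little, that supports a contribution from the bodies. An equal fold rise in both lines indicates an effect unrelated to LMP1. Loss of bodies without rescue argues against their involvement, whereas unchanged bodies mean the dose was too low to test the idea.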